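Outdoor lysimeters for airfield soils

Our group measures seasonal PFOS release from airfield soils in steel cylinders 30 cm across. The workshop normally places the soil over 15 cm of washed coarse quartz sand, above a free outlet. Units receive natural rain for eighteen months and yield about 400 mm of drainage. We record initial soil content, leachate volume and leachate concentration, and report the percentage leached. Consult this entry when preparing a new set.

Each leachate result comes from water that has crossed both the soil and its support. Once sand drains, its air-water interfaces capture PFOS, so low concentrations can simply mean that the bed is still loading.

1. Estimate the bed's operating water content θ from its retention curve, the flow rate and the outlet condition. Sand within the capillary fringe stays nearly saturated and retains much less.

2. Calculate interfacial area per volume as A = (ρg/γ)∫h dθ, integrating suction head h from θ to saturation. Here ρ is water density, g is gravity and γ is surface tension. Well-drained coarse sand gives roughly 43 cm⁻¹.

3. Find the drainage needed for breakthrough, D = L(θ + KA), for thickness L. Below about 1 mg/L, use an interfacial coefficient K of 0.15 cm for PFOS, or 0.007 cm for the much less affected PFOA. Try 0.03–0.6 cm for PFOS too, because the evidence is thin.

4. Compare D with expected drainage before ordering anything. This step decides whether the experiment can work. At about 65 mm per centimetre, a drained 15 cm bed needs nearly 1,000 mm, and we collect only 400 mm.

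5. Keep D below about 40 mm, a tenth of the total. Even a thin sand layer can exceed this, so use fine stainless mesh over a perforated plate. If a bed is essential, use minimal coarse gravel, or model its retention and run longer.

6. Compare PFOS and bromide breakthrough in a spare base at realistic unsaturated flow. The mesh design has not been validated, and saturated or high-volume tests can conceal retention.

7. Pack without saturating. Saturated packing may let a small early pulse escape, which is easily mistaken for the main breakthrough.

8. At dismantling, extract any underlayer with its pore water. Balance it with soil and leachate, and count its PFOS as having left the soil.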